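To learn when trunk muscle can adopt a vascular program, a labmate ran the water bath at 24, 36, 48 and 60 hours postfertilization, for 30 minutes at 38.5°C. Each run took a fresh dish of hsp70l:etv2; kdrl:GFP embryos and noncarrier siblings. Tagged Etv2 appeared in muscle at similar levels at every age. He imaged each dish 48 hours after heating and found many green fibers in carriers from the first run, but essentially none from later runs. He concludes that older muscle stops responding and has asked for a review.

Most people would first plot green fibers per embryo against age at heating, and that is the right analysis here.

A blank result after a fourth bath run would mean something else if the same animals had been through all four. Etv2 normally acts briefly, and inducing it every 12 hours can eliminate the reporter response that the first pulse would have produced. But he used a fresh dish each time. Every embryo received one pulse, so there was no accumulated exposure, and he can finish in the usual way.

1. Code the images and count ectopic GFP fibers over the same somites in every embryo. Keep native vessels out of this count, since they express the reporter anyway.

2. Compare carriers with the noncarriers heated beside them. This accounts for background signal and any effect of warming at that age.

3. Report the tagged protein levels alongside the counts. Similar induction at all ages argues against a failure of the heat shock promoter in older fish.

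4. Record native vessel appearance and general health, as for any overexpression experiment, and state any exclusions.

5. Plot each embryo's count against its age at induction, and repeat with independent clutches. Treat embryos, grouped by clutch, as the observations, because fibers in one animal are not independent. His fixed 48-hour interval already gives every group equal time to make GFP.

6. Describe the outcome as reporter activation. A claim that fibers became working vessels would also require lineage labeling and evidence of perfusion.

His conclusion stands and fits the expected responsive period for fast muscle, roughly 22 to 30 hours. If he wants a sharper boundary, he can add fresh dishes at two-hour intervals between his first two ages. The design needs no correction.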